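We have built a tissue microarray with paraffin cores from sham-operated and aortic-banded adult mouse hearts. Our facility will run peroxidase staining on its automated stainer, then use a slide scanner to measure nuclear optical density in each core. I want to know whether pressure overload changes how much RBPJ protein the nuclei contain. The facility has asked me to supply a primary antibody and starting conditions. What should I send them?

The usual choice is any anti-RBPJ sold for tissue staining, but the clones do not all measure the same thing. T6709 signal goes with Notch activation. It is nearly absent from unstressed adult heart, where RBPJ is nevertheless present, and becomes strong after overload. Your scanner could therefore turn activation into an apparent surge in expression.

Send a total-RBPJ antibody such as rabbit monoclonal D10A4 (Cell Signaling). Request heat retrieval at pH 9, blocking in 5% BSA and a starting dilution of 1:300, titrated toward 1:2,000 with amplified detection. Have the facility match its automated run to a manual slide incubated overnight at 4°C, followed by an hour of peroxidase secondary at room temperature. Sham nuclei should be plainly positive before anyone sets thresholds, and you should expect total signal to change little with banding.

Because the comparison is qualitative and results elsewhere have been mixed, check it by staining the next array section with T6709. A rise seen only with that clone points toward activation and should not be reported as more protein.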